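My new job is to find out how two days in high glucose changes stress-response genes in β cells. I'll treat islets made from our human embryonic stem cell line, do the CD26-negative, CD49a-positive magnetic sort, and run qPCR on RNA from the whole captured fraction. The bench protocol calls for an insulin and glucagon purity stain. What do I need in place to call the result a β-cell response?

The qPCR will read every cell in the tube, so I need to know what the insulin-negative ones are. This sort can retain δ cells at something like one in six, and glucagon won't pick them out. Their stress transcripts would simply look like β-cell transcripts. Other groups' results don't all agree, so I can't borrow that figure and must get my own.

I'll spend my two antibodies on insulin and somatostatin, add DAPI, and stain unsorted and captured cells from both glucose conditions. One well gets no primaries. Then I'll go through a few hundred nuclei per sample, counting cells with only somatostatin and making sure any "double-positive" isn't really two neighbours.

If δ cells show up beforehand and hardly at all afterwards, the old panel can stay. If they show up nowhere, I'll troubleshoot the stain. If enough are captured to matter, I'll give the percentage, write "β-enriched", and co-stain the protein from any key gene against both hormones before calling it a β-cell product.

I'm booking the microscope ahead of the RNA extraction.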